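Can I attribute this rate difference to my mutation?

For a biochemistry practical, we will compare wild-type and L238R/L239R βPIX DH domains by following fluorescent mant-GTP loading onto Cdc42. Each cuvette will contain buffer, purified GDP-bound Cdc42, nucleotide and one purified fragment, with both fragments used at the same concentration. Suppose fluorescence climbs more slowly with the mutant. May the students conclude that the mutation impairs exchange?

Best answer: Yes. The concern about comparing wild-type and dead DH domains arises when they are overexpressed in cells. In PC12 cells, the dead βPIX fragment increases GTP-bound Cdc42, probably because it draws inhibitory myosin II away from endogenous exchange factors. Findings vary among labs, so anyone transfecting it should check Cdc42 activity and myosin's association with the endogenous factor against the tag alone.

Your cuvettes contain just two proteins, the fragment and Cdc42. With no myosin to compete for and no other exchange factor to release, a rate difference reflects the mutation's direct effect on exchange.

Run the assay in the standard way. Hold temperature, buffer, Cdc42 and nucleotide concentrations constant, start each reaction by adding the fragment, and fit the initial slope of replicate traces. Include the customary cuvette without fragment to measure intrinsic exchange, and subtract that slope from the others. Then have the students divide the corrected mutant rate by the corrected wild-type rate and report it as the fraction of exchange activity remaining.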